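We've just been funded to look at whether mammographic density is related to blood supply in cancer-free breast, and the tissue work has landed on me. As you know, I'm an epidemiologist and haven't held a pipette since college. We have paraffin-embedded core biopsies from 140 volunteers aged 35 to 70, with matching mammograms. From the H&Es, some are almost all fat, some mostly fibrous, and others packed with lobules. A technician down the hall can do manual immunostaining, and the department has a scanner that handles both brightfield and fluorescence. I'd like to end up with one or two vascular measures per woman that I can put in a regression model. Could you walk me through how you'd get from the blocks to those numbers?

I'd stain one section per woman for two vessel markers, CD31 and CD36, and count vessels separately in fat, fibrous stroma and lobules. Normal lobular capillaries can carry CD36 with little detectable CD31, so CD31 alone could undercount vessels most in your lobule-rich biopsies. This may not hold in every lab, so check it in your pilot. Lobules are rich in capillaries, so a whole-section count would largely reflect tissue composition, which is itself tied to mammographic density.

Have fresh 4 µm sections cut onto charged slides, with a few spares. Ask your technician for two-color fluorescence with a DAPI counterstain, and scan at 20x. Collagen autofluoresces, so use red and far-red dyes and set thresholds against controls without primary antibody. Pilot antigen retrieval and antibody dilution on about ten varied blocks, optimizing CD31 on lobular capillaries. Have a pathologist confirm that CD36-only structures are vessels, looking for red cells inside or continuity with CD31-positive vessels. If CD36 adds few vessels, brown (DAB) CD31 staining with hematoxylin in brightfield will do. CD34 is the usual alternative, but it also stains breast fibroblasts. Then randomize women across staining batches, including a section from the same control block each time.

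In QuPath, which is free, train a classifier to outline the three compartments, grouping ducts with lobules, and detect vessels by stain threshold and minimum size. Count each vessel carrying either marker once. Have the pathologist check the outlines and help exclude folds, crushed edges, stained immune cells and fat cells, whose CD36-positive rims can mimic capillaries. Stay blind to the mammograms, compare against hand counts on about 20 slides, and repeat about 20 women using a second core, if available, to estimate reliability.

Export vessel count, vessel area and tissue area for each compartment. I'd make vessels per mm² of fibrous stroma the primary measure, since stroma makes up most dense tissue, and vessels per mm² of whole tissue the secondary one. Use the pilot to set a minimum stromal area, and treat anything below it as missing. Those women will mostly have fatty breasts, so check how excluding them affects your results.

Model counts by negative binomial regression with log area as an offset, adjusting for age, BMI, menopausal status, parity, hormone use and batch. Report the whole-tissue result with and without adjustment for composition. Bear in mind that larger fat cells spread capillaries apart, and that you're measuring vascularity, which is only a proxy for blood flow.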